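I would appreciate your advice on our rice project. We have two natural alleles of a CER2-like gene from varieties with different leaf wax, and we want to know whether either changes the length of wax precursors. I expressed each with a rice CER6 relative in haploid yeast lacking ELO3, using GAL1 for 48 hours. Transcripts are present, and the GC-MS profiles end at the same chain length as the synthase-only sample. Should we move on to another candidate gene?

Dropping the gene now could mistake a limit of your assay for a limit of both alleles. Galactose induction can conceal a whole two-carbon elongation cycle, and haploid elongase mutants can fail to show extension even when the genes are expressed. Your transcripts therefore do not settle the question. I would proceed as follows, giving priority to the first two steps.

1. Change the expression regime. Clone the synthase and each allele behind the constitutive GPD (TDH3) promoter on high-copy plasmids, for growth in selective glucose medium at 30°C for 72 hours. Keep that promoter, sugar and duration together, as we do not know which is responsible for the benefit.
2. Change the host to a wild-type diploid with its native elongase. GPD alone may not rescue your present strain, although it is uncertain whether the deletion or the ploidy is at fault.
3. Grow each pair in triplicate beside empty vector, the synthase alone and each allele alone.
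4. Establish with standards that your method picks up traces of 30:0 and longer acids.
5. Evaluate total very long chain fatty acid and maximum length independently. An allele supports extension if its pair makes a longer product found in none of the controls.
6. Repeat the comparison in a second diploid background.
7. If you need to know which condition matters, compare GAL1 on galactose, GPD on galactose and GPD on glucose in one host, sampling each at 48 and 72 hours. This also checks whether advice drawn from maize holds for rice.

For now, record your promoter, medium, time and strain, and note that they may have hidden extension. Even a positive result could rely on yeast components and would not prove binding. Yeast may also stop short of the lengths made in leaves, so test any difference between the alleles by complementing a rice mutant.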